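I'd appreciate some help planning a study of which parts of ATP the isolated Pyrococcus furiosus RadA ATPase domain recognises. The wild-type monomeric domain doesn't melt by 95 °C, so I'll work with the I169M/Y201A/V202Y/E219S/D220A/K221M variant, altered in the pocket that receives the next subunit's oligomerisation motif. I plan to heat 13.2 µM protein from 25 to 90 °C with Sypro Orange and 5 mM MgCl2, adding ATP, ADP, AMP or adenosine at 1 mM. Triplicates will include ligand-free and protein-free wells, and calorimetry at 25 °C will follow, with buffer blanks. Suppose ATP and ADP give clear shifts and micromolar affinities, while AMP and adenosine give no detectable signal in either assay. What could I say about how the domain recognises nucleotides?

The first question is whether the variant is a fair stand-in for the wild-type domain. Six substitutions that lower stability could in principle disturb nucleotide binding. However, they lie in the pocket for the oligomerisation motif, which is separate from the Walker A loop that holds the phosphates. To change the interpretation, they would have to abolish a substantial adenosine-binding interaction while sparing micromolar ATP and ADP binding. That is unlikely, and the calorimetry at 25 °C is done far below the melting transition. Wild-type protein can also be titrated directly, since calorimetry does not require it to melt.

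The second question is what the negative results mean. Calorimetry can miss binding with little enthalpy change, but a thermal shift does not depend on heat released at 25 °C, so agreement between the two makes hidden tight binding improbable. At 1 mM, a ligand with a dissociation constant near 100 µM should generally give a visible shift. AMP and adenosine are therefore likely to bind in roughly the millimolar range or more weakly, if at all.

ATP hydrolysis during heating could make ATP resemble ADP. Efficient catalysis requires a neighbouring subunit, however, and turnover by this monomeric thermophilic domain should be very slow at 25 °C, so the calorimetric comparison should hold.

The supported conclusion is that nucleotide recognition by the isolated domain depends chiefly on the phosphate chain. The β-phosphate is critical, the γ-phosphate is not required, and adenosine with or without one phosphate is insufficient for detectable binding. This fits a P-loop gripping the phosphates with magnesium. It does not show that the base and ribose contribute nothing, or describe the complete site between subunits in a filament. Titrating pyrophosphate, triphosphate and GTP would test whether phosphates suffice and whether the base matters.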